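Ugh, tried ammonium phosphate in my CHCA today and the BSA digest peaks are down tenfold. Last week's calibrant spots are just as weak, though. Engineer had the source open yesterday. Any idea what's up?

The source work is the likely culprit, since last week's calibrant spots never saw the ammonium phosphate. My first guess is disturbed laser alignment or focus, followed by changed settings or poor vacuum recovery.

Reseat the plate, reload your saved method, and compare pressures and voltages with last week's. If pressure is high but falling, let it pump overnight. Then shoot fresh calibrant in plain CHCA. Needing much more laser power, or burning away from the crosshair, points to the optics.

If it's still weak, send the engineer the before and after spectra and ask for an alignment and source connection check. Once it's fixed, retest CHCA with and without 5 to 10 mM monobasic ammonium phosphate, as today wasn't a fair trial.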